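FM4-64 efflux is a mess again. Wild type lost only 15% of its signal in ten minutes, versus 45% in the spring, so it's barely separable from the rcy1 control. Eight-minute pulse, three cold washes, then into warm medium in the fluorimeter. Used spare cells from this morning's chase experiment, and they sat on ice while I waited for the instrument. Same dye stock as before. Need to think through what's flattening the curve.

My best bet is the wait on ice, since efflux needs energy and chilled, starved cells recycle poorly. In order, I'd suspect:

1. The cells were run down. I'll use fresh mid-log cultures and label only once the fluorimeter is free.
2. The morning's treatment carried over. If those spares saw cycloheximide, starvation or azide, I need untreated cells. Cycloheximide can block recycling of the permease Fur4, though that may not extend to the dye.
3. Rewarming was slow. I'll dilute a small cold volume into prewarmed glucose medium and check the cuvette temperature.

The quickest test is fresh wild type split three ways: run immediately, iced, and iced then recovered for 30 minutes before labeling. If the chase used cycloheximide, I'll give a fourth portion the same treatment, without the wait on ice. If the first gives about 45%, I'll repeat with fresh rcy1 alongside. If all are flat, I'll check the medium blank and look for dye already at the vacuole at time zero.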